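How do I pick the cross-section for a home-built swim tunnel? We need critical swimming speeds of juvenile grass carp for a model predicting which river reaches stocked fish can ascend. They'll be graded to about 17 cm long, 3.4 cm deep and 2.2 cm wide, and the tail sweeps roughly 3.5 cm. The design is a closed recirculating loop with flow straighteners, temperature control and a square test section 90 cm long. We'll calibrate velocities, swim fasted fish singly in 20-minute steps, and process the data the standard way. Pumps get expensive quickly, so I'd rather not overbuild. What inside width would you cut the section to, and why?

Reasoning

The usual starting point is that the fish should block less than a tenth of the section. An ellipse 3.4 by 2.2 cm has an area of about 5.9 square centimetres, so an 8 cm square just qualifies, and standard processing would then omit the blockage correction.

However, these speeds will be applied to a river, where the fish has no nearby walls. At 8 cm, a centred tail clears each side by only about 2 cm, and fish rarely stay centred. Walls that close can alter thrust and drag, offer slow water in the corners, and cramp the wider strokes used near exhaustion. Calibrating the empty tunnel captures none of the effects on the stroke, and a blockage correction would not remove them. An underestimate seems more likely, although the direction is uncertain.

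Length is less troubling, since 90 cm exceeds five body lengths and leaves room for bursting and coasting. Grading, fasting and temperature control reduce scatter, but cannot reveal a confinement bias shared by every fish.

Width should therefore follow from clearance. A 12 cm section leaves about 4 cm beside the tail, which modest wandering and harder beats would largely consume. A 15 cm section leaves nearly 6 cm and lowers blockage to 2.6%. At a design maximum of 1.5 metres per second, these need about 22 and 34 litres per second respectively, while 20 cm needs 60 for a probably small further gain.

Cut the section to 15 cm inside, and drive it with a propeller, which supplies high flow at low head economically. The exact width is an engineering judgement, but it is considerably safer for river predictions than the 8 cm that the blockage rule permits.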